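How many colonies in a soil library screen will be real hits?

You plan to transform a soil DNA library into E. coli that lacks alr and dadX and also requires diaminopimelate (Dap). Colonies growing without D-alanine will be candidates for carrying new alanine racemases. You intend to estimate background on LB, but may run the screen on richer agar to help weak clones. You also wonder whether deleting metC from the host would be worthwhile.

Likely problem: An LB control can understate the host's own growth. Certain strains of this type form about ten times more D-alanine-independent colonies on LFL, an L-form-like agar of brain-heart infusion, sucrose and magnesium. Deleting metC can cut the LB background markedly while offering no clear gain on LFL, though some gain remains possible. Sucrose and magnesium might protect fragile cells, or the infusion might supply trace nutrients, but neither explanation is established.

What to do:

1. Make LFL by mixing equal volumes of two separately autoclaved preparations: 75.2 g/L brain-heart infusion with 20 g/L agar, and 200 g/L sucrose with 10 mM MgSO4.
2. Grow several independent empty-vector cultures of each candidate host to stationary phase, and wash them.
3. Plate on LB, LFL and any other agar you might screen on. Include the vector's antibiotic and 50 µg/mL Dap throughout, and pour each agar with and without 200 µg/mL D-alanine.
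4. Keep the plates at 37°C until no new colonies appear.
5. For each agar, divide the count without D-alanine by the count with it, adjusting for dilution. Where nothing grows, the 95% upper bound is three divided by the viable cells plated.
6. Restreak several background colonies on the same selective agar and its fully supplemented counterpart, and wait for slow growers. Those that regrow under selection are escapees. Leave out those that regrow only when supplemented.
7. Record every frequency. Multiply the highest confirmed one by the number of viable transformants you will plate to budget for false hits.
8. During the screen, move each candidate plasmid into fresh host cells to check that growth follows the insert.

Size your follow-up work for that highest background, and adopt the metC deletion if it reduces false hits in a pilot under your actual screening conditions.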